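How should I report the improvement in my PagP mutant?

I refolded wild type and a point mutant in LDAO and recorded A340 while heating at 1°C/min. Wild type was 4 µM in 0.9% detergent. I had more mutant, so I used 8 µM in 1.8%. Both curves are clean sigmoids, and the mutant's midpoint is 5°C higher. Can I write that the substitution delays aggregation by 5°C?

You can't attribute that to the substitution yet. Both samples have about 9,700 detergent molecules per protein, but the same barrel can aggregate later when both concentrations are doubled. The benefit of more detergent appears to exceed the penalty of more protein, even with a large surplus of micelles. This is not established for barrels generally, so check it with wild type.

Make one series with 2–10 µM protein in 0.9% LDAO. Make another at your present ratio, from 2 µM in 0.45% to 16 µM in 3.6%. Check folding and oligomers, scan against matching detergent blanks, and plot the fitted midpoints against concentration.

Don't skip the second series. The first alone may show that more protein lowers the midpoint, persuading you that your mutant overcame a handicap when it actually had an advantage.

Finally, compare independent refoldings of both proteins under one condition that gives good folding and a complete transition, perhaps 5 µM, 1% LDAO and 1°C/min. Report that difference as a shift in apparent aggregation midpoint.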